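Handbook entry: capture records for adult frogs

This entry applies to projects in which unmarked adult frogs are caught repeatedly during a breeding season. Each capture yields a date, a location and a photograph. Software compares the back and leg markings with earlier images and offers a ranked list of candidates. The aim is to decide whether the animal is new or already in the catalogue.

1. Photograph every frog briefly submerged, with an assistant holding its ankles and gently drawing the hind legs back. Water suppresses shine and the relief shadows that create false features even on blotted, shaded skin. Holding reveals leg markings consistently, which neither sitting nor swimming does.
2. Keep the back uppermost, the legs untwisted and slightly flexed, and fingers off the shins. This protects the animal and leaves its pattern visible.
3. Rinse frogs separately beforehand, and use a plain container of shallow, clean, amphibian-safe water. Renew it when specks or bubbles appear, since these can be mistaken for markings.
4. Shoot square to the back through still water, beneath an umbrella and without flash, to limit distortion and reflections.
5. Adjust exposure, because skin tone changes. Orient images identically and select the entire body and legs to retain all the pattern.
6. Check how verified recaptures rank in a realistically sized database before deciding how many candidates to review. Performance outdoors, between years and beyond agile frogs remains unconfirmed.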